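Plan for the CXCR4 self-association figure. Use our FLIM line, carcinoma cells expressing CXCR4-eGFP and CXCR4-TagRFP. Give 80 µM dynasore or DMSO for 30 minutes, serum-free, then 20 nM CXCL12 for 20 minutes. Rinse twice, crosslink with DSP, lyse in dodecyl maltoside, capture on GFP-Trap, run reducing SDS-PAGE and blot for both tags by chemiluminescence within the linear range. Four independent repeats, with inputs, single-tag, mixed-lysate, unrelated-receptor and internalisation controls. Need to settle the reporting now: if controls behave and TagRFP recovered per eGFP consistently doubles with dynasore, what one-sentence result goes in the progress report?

Before choosing the words, I need to know whether anything besides association could double that ratio. These are the FLIM cells, and a coloured compound like dynasore could complicate a fluorescence measurement, as could moving eGFP out of acidic endosomes. Here, though, I am detecting denatured proteins with antibodies and chemiluminescence, long after washing out the drug, so neither optical effect reaches the readout.

Dynasore should also leave more receptor at the surface. With an impermeant crosslinker, that alone could increase recovery by exposing more pairs to the reagent. DSP crosses membranes and can reach the cytoplasmic lysines of internalised receptors too, so accessibility is an unlikely explanation. Serum-free treatment and two rinses leave little to compete for it, and reduction releases the partners for quantification.

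Could I just have more TagRFP receptor available, or be dragging down bystanders? Blocking uptake might spare some receptor from degradation, but twenty minutes is short for a twofold change, and the inputs would show it. The single-tag samples cover cross-recognition, mixed lysates cover association after lysis, and the unrelated receptor covers general crowding or incompletely solubilised membrane. If those behave, I have no good reason to distrust the increase.

What remains is how much the sentence claims. Dynasore affects membrane cholesterol and actin as well as dynamin, so even confirmed inhibition of uptake would not establish that as the cause. Crosslinked co-recovery also cannot distinguish dimers from larger assemblies, and both arms receive CXCL12, so I cannot call the effect ligand-dependent. Naming the drug, the condition and the measurement handles all of this without another experiment.

Given four consistent repeats, I would be comfortably sure of the result, and the progress report will read: "In CXCL12-stimulated carcinoma cells, dynasore increased CXCR4 self-association as measured by crosslinked co-immunoprecipitation, approximately doubling the CXCR4-TagRFP recovered per CXCR4-eGFP relative to DMSO in four independent experiments."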